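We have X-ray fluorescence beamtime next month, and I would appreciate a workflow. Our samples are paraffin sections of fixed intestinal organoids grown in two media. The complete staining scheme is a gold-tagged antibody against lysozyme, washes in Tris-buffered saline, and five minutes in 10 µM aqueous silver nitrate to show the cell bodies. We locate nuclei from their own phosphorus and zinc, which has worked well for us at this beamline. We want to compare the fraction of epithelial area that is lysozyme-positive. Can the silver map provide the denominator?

Yes, it can. The time to avoid a silver counterstain is when the section has received an iridium DNA intercalator, since the two can precipitate into flakes that contaminate the nuclear map as well as the outline. You find nuclei from native elements and add no iridium, so that problem does not apply. Keep your silver step.

1. Stain sections from both media in the same batch. Include a section without antibody to establish the gold background.
2. After the buffer washes, rinse in distilled water, as is usual before silver nitrate. Apply your 10 µM solution for five minutes.
3. Rinse briefly in water and let the sections dry at room temperature, protected from light and dust.
4. Agree on an incident energy and detector arrangement with the beamline staff that will capture gold, silver, phosphorus and zinc. Use a short initial scan to set the dwell time.
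5. Scan both groups with the same settings, choosing organoids without reference to their lysozyme signal.
6. Fit the spectra to obtain elemental maps, and normalize them to incident flux. Fitting matters because gold and zinc have neighboring emission lines.
7. Threshold the silver map to make the epithelial mask, excluding lumens, folds and surrounding matrix. Overlay phosphorus and zinc to confirm that the mask follows the ring of nuclei.
8. Set one gold threshold from the antibody-free section and apply it throughout.
9. For each organoid, divide the gold-positive area inside the mask by the total mask area. Summarize these fractions within each independent culture before comparing the media.

If you would like conventional histology for the figure, stain the same sections with hematoxylin and eosin after scanning and align the images. Eosin may look paler in areas that were scanned intensively.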